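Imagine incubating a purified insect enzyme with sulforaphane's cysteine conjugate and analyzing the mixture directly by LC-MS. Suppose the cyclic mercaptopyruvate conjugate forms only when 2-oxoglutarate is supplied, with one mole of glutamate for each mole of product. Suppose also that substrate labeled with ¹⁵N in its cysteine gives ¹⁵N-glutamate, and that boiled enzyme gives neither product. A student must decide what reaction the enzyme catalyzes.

1. Follow the nitrogen first: where does it end up?

It ends up in glutamate. The label moves from the cysteine conjugate to the required keto acid, and the two products form in equal amounts. The boiled control shows that this needs active enzyme.

2. When would finding this same conjugate be too little to identify the reaction?

It is too little when the only evidence is its isolation from excreta. Cabbage stem flea beetle fecal extracts also contain a 4-amino analogue, one dalton lighter, that keeps the cysteine nitrogen and partly converts to the conjugate during purification, to an unknown extent. In that setting, one must examine crude extract, trace the nitrogen, and test amino-group oxidation as well as transamination.

3. Does that change the conclusion for this enzyme?

No, because the nitrogen transfer is measured directly. Conversion of an amino analogue during handling would not explain the need for 2-oxoglutarate together with matching labeled glutamate. The student should report that the enzyme transaminates the cysteine conjugate.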